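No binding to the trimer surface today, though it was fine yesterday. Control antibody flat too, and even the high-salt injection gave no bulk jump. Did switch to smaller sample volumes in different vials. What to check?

The sample probably isn't reaching the flow cell, since high salt should give a bulk jump even on a dead surface. Check these in order:

- The needle may be missing the liquid. Restore yesterday's vials and volumes, or correct the rack setting and allow for the new dead volume.
- Air may be trapped in the vials. Spin them briefly, and check caps and positions.
- The injection path may be blocked or contain air. Prime, check for leaks and inspect the needle.

The quickest test is a generous volume of high salt in yesterday's vial type. If the jump returns, repeat the control antibody. If it doesn't after priming, run the system check on a maintenance chip and call service if that fails. Hold off regenerating or replacing the trimer surface, which is probably fine.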